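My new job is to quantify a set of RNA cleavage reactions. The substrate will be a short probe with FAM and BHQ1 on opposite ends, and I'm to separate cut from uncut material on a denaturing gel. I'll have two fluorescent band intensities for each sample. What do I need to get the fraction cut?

I need the bands' relative brightness in my gel. At least one FAM–BHQ1 RNA keeps over half its product's brightness there, though mine may differ. With a probe like that, assuming heavy quenching would put my answer far too low, and ignoring quenching would put it high. So I'll run equal amounts of starting and completely cleaved probe, scan unstained, remove background, and take f as product signal over starting signal. Then I'll multiply every uncut band by f and calculate cut/(cut + f × uncut).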